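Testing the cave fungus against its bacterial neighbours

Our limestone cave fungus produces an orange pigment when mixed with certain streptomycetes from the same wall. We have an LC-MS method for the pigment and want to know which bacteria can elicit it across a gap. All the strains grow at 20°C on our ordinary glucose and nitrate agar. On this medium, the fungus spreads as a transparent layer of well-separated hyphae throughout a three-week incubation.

Use ordinary side-by-side plates. Uniform nutrient agar causes trouble when it supports a dense fungal mat, which can show almost no induced colour, perhaps because the inducer is shared among too many cells. Such fungi are better fed from a small plug and allowed to spread over agar without added carbon or nitrogen. This fungus is already sparse on its usual medium, so there is no dense growth to correct.

1. Pour the usual agar at the same depth in every plate. Both partners grow on it, and a constant depth makes dilution of secreted compounds comparable.
2. Spot the fungus and one bacterium on each plate, using several separations and replicate plates. The reach of any signal is unknown, so one spacing could miss it.
3. Prepare plates of each organism alone. These reveal pigment caused by fungal ageing and any colour released by the bacterium.
4. Incubate at 20°C for up to three weeks and photograph regularly under fixed lighting. The record must show whether colour came before contact.
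5. Compare the near and far fungal margins. Orange confined to the near side points to the neighbour as its cause.
6. Inspect the gap under a microscope, then repeat positive pairings with the bacterium enclosed in dialysis tubing. Fine or buried hyphae can cross unnoticed. Allow for weaker colour with the barrier in place.
7. Extract equal agar squares from both margins and from the controls, and measure the pigment by LC-MS. Colour alone does not identify a compound.

Record a bacterium as inducing without contact if the pigment appears across the barrier and is absent from the controls. Record the others as showing no detectable induction at a distance under these conditions. Neither outcome establishes what happens on the cave wall.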